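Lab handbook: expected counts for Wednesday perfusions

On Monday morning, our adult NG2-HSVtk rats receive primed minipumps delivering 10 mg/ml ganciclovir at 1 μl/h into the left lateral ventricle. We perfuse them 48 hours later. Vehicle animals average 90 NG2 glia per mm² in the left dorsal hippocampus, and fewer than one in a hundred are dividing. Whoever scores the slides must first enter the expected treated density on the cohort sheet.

These counts probably arise from repeated waves of killing, as neighbors divide to replace dead cells and become vulnerable themselves.

1. Confirm the dose (10 × 1 × 24 = 240 μg daily), because lower doses act later.
2. Expect roughly 85% loss by Tuesday and over 99% by Wednesday. Enter "below 0.9 per mm²" (90 × 0.01).
3. Do not adjust upward for rare resting division, because recruitment appears to reach virtually every cell.
4. Verify with NG2/Olig2 double staining, because debris carries NG2 and other labs report mixed outcomes.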